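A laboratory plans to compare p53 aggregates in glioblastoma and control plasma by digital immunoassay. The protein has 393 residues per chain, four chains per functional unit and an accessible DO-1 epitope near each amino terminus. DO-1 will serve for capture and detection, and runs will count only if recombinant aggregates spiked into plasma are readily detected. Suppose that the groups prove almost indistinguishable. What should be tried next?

Suppression of signal by plasma is the natural first thought, but every accepted run will have passed the spike test.

Consider instead that the functional protein carries several copies of the site being counted. Multiplicity can identify an aggregate only where the normal form lacks it. Otherwise healthy samples may score too, and the contrast shrinks.

Here the controls read high, probably because native dimers and tetramers bridge bead and detector. The overlap would be mistaken for evidence that patients have no excess of abnormal p53.

The next move is to abandon the same-antibody pair. Retain the DO-1 beads and detect with biotinylated PAb240, at 0.3 µg/mL for ten minutes, so that signal depends on an epitope revealed by unfolding. Recombinant aggregates will read lower, which is no reason to turn back. Test the two detectors side by side on at least ten cases and ten identically collected controls, and adopt the one that resolves the groups and brings controls close to the blank.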